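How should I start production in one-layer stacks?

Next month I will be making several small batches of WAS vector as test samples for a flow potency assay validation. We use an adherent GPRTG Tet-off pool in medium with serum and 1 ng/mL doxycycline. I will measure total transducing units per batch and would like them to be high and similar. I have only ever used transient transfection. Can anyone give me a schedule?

Plate at 2 × 10⁴ cells/cm² and give the cells 96 hours with doxycycline. Pour that medium off and add drug-free medium, with no rinse in between. Renew it every 24 hours, dump the first collection, and harvest from the 48-hour change onward.

The missing rinse is the important part. You will probably be told that traces of doxycycline must be washed away, but the feeds are enough to induce your pool. Washing leaves you with fewer total transducing units and more scatter between batches.

Is this guaranteed to work? For your cells, vector, medium and stacks, you can rely on the advantage, although it promises no particular titer. It is an open question for other clones or transgenes, serum-free medium or more doxycycline. There you would compare three rinsed and three unrinsed stacks, tracking titer and floating cells daily, and keep the rinse only if its cumulative yield led at the final harvest. Your setup already fits, so leave it out.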